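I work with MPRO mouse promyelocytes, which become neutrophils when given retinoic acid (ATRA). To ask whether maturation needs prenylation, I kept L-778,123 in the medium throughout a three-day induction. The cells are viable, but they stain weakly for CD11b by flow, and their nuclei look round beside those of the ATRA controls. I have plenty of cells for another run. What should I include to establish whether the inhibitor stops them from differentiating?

Include RNA measurements, and base your answer on them. In human HL60 cells, continuous L-778,123 suppresses surface CD11b and nuclear lobulation while granulocytic genes still switch on. Your two observations could therefore agree and both mislead. That evidence comes from one line, so test it in yours.

Grow untreated, inhibitor-only, ATRA plus vehicle, and ATRA plus inhibitor cultures. On Day 3, measure Itgam, Itgb2 and Jaml by RT-qPCR, checking that ATRA alone induces each in MPRO cells. Subtract the Ct of a verified stable reference from each target Ct, subtract the untreated ΔCt, and report 2^(−ΔΔCt). Induction well above the untreated and inhibitor-only levels, following the ATRA pattern, means the program is proceeding.

To confirm, wash both agents out of duplicate ATRA cultures at 24 hours. If the vehicle duplicate cannot mature after that pulse, restore ATRA to both. Look for surface CD11b and a respiratory burst, which can develop even though nuclei stay round. Report a block only if viable cells also fail to induce the transcripts.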